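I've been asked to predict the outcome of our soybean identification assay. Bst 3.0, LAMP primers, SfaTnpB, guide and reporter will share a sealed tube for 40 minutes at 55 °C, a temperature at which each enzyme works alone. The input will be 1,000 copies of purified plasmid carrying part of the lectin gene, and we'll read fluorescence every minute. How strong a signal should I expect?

Plant inhibitors would be the usual concern, but purified plasmid brings none.

What gives me pause is that the operating point comes from each component's separate performance. Coupled reactions can interfere with each other, so an overlap between their ranges guarantees little. Their needs are also unequal: a detector that turns over repeatedly can manage on scant product, whereas no amount of product rescues a stalled detector.

Our detector is SfaTnpB. At 55 °C I expect Bst to amplify well and the reporter to stay dark. Whether heat or excess amplicon is responsible is unresolved, but we would be calling a positive sample negative.

I should treat 55 °C as a ceiling. The best temperature can be well under it, and under LAMP's customary range, since amplicon too scarce for a gel still gives strong fluorescence. I'll scan the full mix at 42–54 °C in 2 °C steps against no-template controls. I'll also give the nuclease heat-inactivated amplicon with and without primers and polymerase. If they inhibit, I'll try a third of the primers and about 30% less of the other LAMP reagents, then rescan with diluted template. I expect 46–48 °C to be most sensitive.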